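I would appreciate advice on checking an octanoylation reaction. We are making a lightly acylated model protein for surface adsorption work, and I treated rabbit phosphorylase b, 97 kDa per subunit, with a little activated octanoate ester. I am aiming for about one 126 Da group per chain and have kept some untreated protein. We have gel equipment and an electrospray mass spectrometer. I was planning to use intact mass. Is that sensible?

Yes, go ahead with intact mass. A single octanoyl group can produce a visible downward SDS-PAGE shift in E. coli GcvH, a small acidic protein whose mobility tracks mass poorly. Your protein is 97 kDa and migrates predictably enough to serve as a ladder standard. The usual reasoning therefore holds, and you should not expect a gel to resolve a gain of about 0.1%.

Desalt the treated and untreated samples, acquire them under identical conditions, and deconvolute the spectra. Look for steps of 126 Da above the untreated mass to count the attached groups.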